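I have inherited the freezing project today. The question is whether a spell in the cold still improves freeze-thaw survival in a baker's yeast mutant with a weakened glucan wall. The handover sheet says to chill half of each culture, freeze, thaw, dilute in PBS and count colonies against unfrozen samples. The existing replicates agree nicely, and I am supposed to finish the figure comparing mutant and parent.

A weak wall makes me wonder about those PBS tubes. Trehalose-deficient Candida dies in that buffer, apparently osmotically, though I don't know that this mutant does. My unfrozen denominator only helps if thawed and unfrozen cells tolerate dilution equally. Chilling could alter that too, giving beautifully reproducible false protection.

I'll split each condition, for both strains, among PBS, fresh medium and 1 M sorbitol, wait 20 minutes, and plate. Counts relative to medium will expose any losses. If PBS costs cells and sorbitol preserves them, I'll redo everything in sorbitol before drawing the figure.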